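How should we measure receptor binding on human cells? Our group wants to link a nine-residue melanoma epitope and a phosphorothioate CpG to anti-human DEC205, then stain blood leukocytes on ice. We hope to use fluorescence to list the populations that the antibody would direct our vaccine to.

Cells fluoresce whichever part of a conjugate holds it there. On mouse dendritic cells, coupled OVA257–264 and CpG 1668 each cause binding independent of DEC205. Whether your cargoes do so on human cells is unproven.

Start with an antigen fusion or longer peptide, which cures the mouse peptide effect, and assess CpG separately. Stain receptor-high and receptor-low cells at a subsaturating dose with bare antibody, conjugate and cargo-matched isotype. Compete with unlabelled antibody, free peptide or non-stimulatory phosphorothioate oligonucleotide. List populations as antibody-directed where staining exceeds that isotype and unlabelled antibody reduces it.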